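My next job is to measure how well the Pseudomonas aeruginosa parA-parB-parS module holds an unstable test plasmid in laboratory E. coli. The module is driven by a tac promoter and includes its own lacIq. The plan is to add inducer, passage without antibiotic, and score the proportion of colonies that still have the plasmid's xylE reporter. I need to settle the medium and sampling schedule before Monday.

I should induce as planned, using 0.02–0.2 mM IPTG. That range improves retention with this module in E. coli.

The case that would make me rethink a design is RA3 between lac operators on mini-RK2. That cassette looks inactive without lacIq on the backbone, and its working setup leaves IPTG out. But my module already brings lacIq, and its partition genes are expressed from tac. Withholding inducer would just hold down the genes I want to assay, so I have no reason to borrow that medium or reclone anything.

I'll grow the matched empty vector in the same induced medium and confirm that it is lost quickly. Both strains will be plated on nonselective agar at the outset and after 20 and 40 generations without antibiotic. Spraying with 10 mM catechol will let me count the yellow colonies as a share of the total, which is quicker than making replicas. For Monday, I'll prepare broth with 0.1 mM IPTG and use the construct as it stands.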